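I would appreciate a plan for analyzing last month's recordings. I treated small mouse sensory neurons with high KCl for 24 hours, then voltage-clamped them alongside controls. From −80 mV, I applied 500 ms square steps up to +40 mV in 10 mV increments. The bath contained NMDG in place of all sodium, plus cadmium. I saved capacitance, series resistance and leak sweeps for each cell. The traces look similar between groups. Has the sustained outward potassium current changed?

A quick comparison of raw amplitudes could mistake a difference in cell size or recording quality for a difference in current density, or hide a real one. Once you account for those, your square steps will answer the question.

Steps alone can miss an effect of prolonged depolarization when the readout depends on sodium channels, because a sudden stimulus recruits them before they inactivate. Slow ramps are then needed alongside steps. Your bath contains no sodium, and you are measuring sustained potassium current at a commanded voltage, so there is no onset spike to give false reassurance. Proceed with the standard analysis.

1. Apply the same quality criteria to both groups, preferably with treatment labels hidden. Check seal stability, series resistance and time since washout.
2. Estimate voltage error as current multiplied by uncompensated series resistance. For example, 5 nA through 2 MΩ gives a 10 mV error. Use one acceptance limit throughout, and correct for the liquid junction potential.
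3. Subtract linear leak using your saved sweeps, so that it does not count as voltage-gated current.
4. Average the final 50 ms of each step. This avoids the capacitive transient and most of the rapidly inactivating outward current.
5. Divide by each cell's capacitance to obtain pA/pF, and plot this against voltage. Compare capacitance between groups as well.
6. Compare the curves with a model that accounts for repeated voltages within cells and for cells sharing a culture preparation.
7. Report the treatment difference with its confidence interval. A narrow interval around zero supports little change, whereas a wide one leaves the question open.

State the conclusion in terms of sustained potassium current under these recording conditions, since cadmium also suppresses the component that depends on calcium entry. You do not need to repeat the recordings with another waveform.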